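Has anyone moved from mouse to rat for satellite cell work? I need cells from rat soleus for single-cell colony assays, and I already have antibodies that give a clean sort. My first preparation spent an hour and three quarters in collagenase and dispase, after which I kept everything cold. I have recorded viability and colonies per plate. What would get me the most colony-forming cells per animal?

Most people digest thoroughly and then chill, but by then digestion has triggered p38 and JNK, promoting death and premature activation. Instead, add SB202190 (10 µM) and SP600125 (2.5 µM) to every solution from dissection to the collection tube, reducing both tenfold for harvest and washes. Allow only 20 minutes in enzyme before putting the liberated cells on ice, then redigest the leftovers for another 20. This recipe comes from mice, so confirm it in rats by comparing viability and colony formation with a vehicle-treated preparation from the opposite leg.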